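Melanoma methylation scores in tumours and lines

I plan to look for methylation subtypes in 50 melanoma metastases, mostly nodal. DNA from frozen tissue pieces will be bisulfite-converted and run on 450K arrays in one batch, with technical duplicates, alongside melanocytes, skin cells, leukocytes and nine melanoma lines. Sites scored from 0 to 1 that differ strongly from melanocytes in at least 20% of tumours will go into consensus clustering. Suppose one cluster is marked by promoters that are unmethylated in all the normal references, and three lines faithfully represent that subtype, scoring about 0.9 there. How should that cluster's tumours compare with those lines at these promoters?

An array score is roughly the fraction of DNA copies methylated at a site, averaged over every cell in the sample. A line contains only cancer cells, whereas a piece of nodal metastasis also contains lymphocytes, stroma and vessels. Could those contribute enough DNA to matter? They can easily supply a fifth to over half of it, and your normal references indicate that it will be unmethylated at these promoters.

The tumours should therefore score lower than the lines and vary more, even if their cancer cells are identically methylated. As rough estimates, 80% cancer DNA gives 0.7, 50% gives 0.45, and 30% gives 0.3. Within a tumour, these promoters will tend to fall together, and technical duplicates will reproduce the drop.

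Heavily infiltrated members of the subtype could even land in a more normal-looking cluster. Estimate purity from histology and leukocyte-specific methylation, then check that the clusters survive adjustment for it before reading intermediate scores as a biological difference from the lines.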